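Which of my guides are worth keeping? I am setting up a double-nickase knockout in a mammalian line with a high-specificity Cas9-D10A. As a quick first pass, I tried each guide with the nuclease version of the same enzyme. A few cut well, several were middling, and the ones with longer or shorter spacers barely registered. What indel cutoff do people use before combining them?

Don't apply a cutoff, either for indels or for spacer length. A guide that barely cuts with the nuclease can work well in a D10A pair, so filtering could discard your best combination. The nickase needs only its HNH domain, and a good partner may also help.

Test all opposite-strand, PAM-out pairs within about 100 bp using your actual nickase, in three independent transfections. Rank them by (knockout fraction − background) / transfected fraction. Some weak guides will stay weak, but abandon one only when every pair containing it clearly loses.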